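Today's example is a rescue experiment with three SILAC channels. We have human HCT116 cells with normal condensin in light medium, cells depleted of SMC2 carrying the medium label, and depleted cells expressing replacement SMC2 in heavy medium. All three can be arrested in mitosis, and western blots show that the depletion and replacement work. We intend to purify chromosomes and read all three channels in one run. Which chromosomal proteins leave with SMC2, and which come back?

You have been taught to pool equal cell numbers immediately so that losses cancel. But they cancel only if all the chromosomes survive equally well. Those lacking condensin seem to break up during lysis and centrifugation, and you could recover only half as many. Their proteins would look depleted, and the sturdier chromosomes in your third channel would appear to rescue them all.

Could you just divide by a histone? Don't rely on it. Co-purifying proteins need not follow chromosome yield, so doubling everything to restore the histones can make unchanged background look enriched.

What matters most is that you purify the three populations separately and then mix equal amounts of DNA.

First, pick a depletion time that leaves about 80% of cells mitotic, even if depletion is partial, because interphase nuclei contaminate the preparation. Grow extra depleted cells. Second, run identical isolations and pool about three per condition to smooth out handling differences. Third, measure DNA with PicoGreen, in its linear range, before any SDS goes in. Fourth, choose a mass m that your poorest pool can provide, and take a volume m/c from each, where c is that pool's concentration. From here on, they share a tube.

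Fifth, form each ratio R as medium/light or heavy/light. Check that all core histones are near one, then report log2(R_protein/R_H4) for each comparison. Condensin partners should drop selectively in the medium channel. If the histones remain unequal, recheck the assay and consider a real change before using H4.

Remember that isolation errors are no longer shared, so small effects must repeat in independent pools. Also, fragility is an inference from one chicken cell line. Test it in yours: less DNA per mitotic cell with unchanged micrococcal nuclease ladders points to poor recovery. Finally, you have measured only the survivors, so image your key proteins in intact cells.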